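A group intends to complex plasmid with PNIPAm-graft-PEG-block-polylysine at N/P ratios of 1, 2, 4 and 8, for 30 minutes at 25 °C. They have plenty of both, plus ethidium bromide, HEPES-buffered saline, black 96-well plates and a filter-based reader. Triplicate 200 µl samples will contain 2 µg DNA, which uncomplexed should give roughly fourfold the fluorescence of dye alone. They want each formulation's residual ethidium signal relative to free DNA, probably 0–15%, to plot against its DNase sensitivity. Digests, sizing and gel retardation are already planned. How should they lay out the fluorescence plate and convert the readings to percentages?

Free DNA should read only about four times as high as dye alone. If dye gives 100 units and free DNA gives 400, a complex that excludes all ethidium still reads 100, so a simple ratio would report 25%. Background must be subtracted, and the expected 0–15% then corresponds to raw readings of just 100 to 145.

Is one dye-only blank enough? It assumes that the polymer leaves the background unchanged. Polylysine should not bind cationic ethidium strongly, and 25 °C is below the usual PNIPAm transition. However, the copolymer could contribute fluorescent impurities, alter the dye's environment or scatter light through the filters, particularly in a warm reader. A shift of only 15 units would add five percentage points, a third of the expected range.

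Would anything else expose that? Triplicates would agree, and gels, sizing and digests could all confirm good complexes without testing the optical background. Because polymer concentration rises eightfold across the series, the error could follow N/P and distort the very trend being plotted against DNase sensitivity. This is only a risk, but material is plentiful and matched blanks cost twelve wells. They will not reproduce scattering from the complexes themselves, though that should be modest for small PEG-shielded particles at 10 µg/ml DNA.

The group should use thirty wells, comprising triplicates of dye alone, free DNA with dye, each of the four complexes with dye, and each of the four corresponding polymer concentrations with dye but no DNA. Every well should contain 200 µl with the same buffer and ethidium concentration, with each blank beside its sample. All should receive the same 30-minute incubation and be read at 25 °C at one gain.

For each N/P ratio, subtract the mean of its polymer-plus-dye blank from the mean of its complex wells. Divide by the free DNA mean minus the dye-only mean, and multiply by 100. That value, with the replicate error carried through and any small negative result left as measured, is the residual signal to plot.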